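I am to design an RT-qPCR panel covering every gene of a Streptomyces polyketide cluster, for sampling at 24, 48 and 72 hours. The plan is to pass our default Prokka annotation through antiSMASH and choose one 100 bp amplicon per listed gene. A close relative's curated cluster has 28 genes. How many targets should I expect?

"Every gene" really means every gene that the first program lets through. A rule written for ordinary cases removes the odd but genuine ones, and the output still looks healthy because most survive. Metabolite mass spectrometry has this trouble when an intensity cutoff keeps the main ions but deletes the faint companions needed to assign their masses.

My vulnerable class would be genes lying across a predicted RNA. So I expect about 28, with any error from this filter making the list too short. I can't tell beforehand whether this cluster is affected, but an omitted enzyme would get no primers and never be measured.

By default, Prokka throws out a coding sequence that overlaps an RNA call, even a dubious antisense tRNA, and antiSMASH won't put it back. I'll therefore take my targets from antiSMASH run on the bare assembly with `--genefinding-tool prodigal`. I'll map the locus tags on by position and strand, and use tblastn to look for any of the relative's genes still unmatched before ordering primers.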